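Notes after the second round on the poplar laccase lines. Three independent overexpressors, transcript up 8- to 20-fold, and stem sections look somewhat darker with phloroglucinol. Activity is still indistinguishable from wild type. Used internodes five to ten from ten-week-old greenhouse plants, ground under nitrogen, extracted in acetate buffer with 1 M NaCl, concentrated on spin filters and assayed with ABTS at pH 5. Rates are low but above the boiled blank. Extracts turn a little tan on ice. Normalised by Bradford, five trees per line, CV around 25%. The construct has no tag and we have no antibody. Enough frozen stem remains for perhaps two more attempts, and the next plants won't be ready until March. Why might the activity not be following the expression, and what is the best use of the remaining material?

My best bet is that the extra laccase is in the pellet I've been discarding. Lignifying walls can hold it too tightly for 1 M NaCl to release. The darker phloroglucinol fits active enzyme in the wall, though it is only suggestive.

The possibilities, likeliest first, are these:

1. The enzyme is still bound. I can test that by assaying washed wall material directly.
2. Phenolics are masking activity. The tanning suggests they are present, and they can inactivate protein, reduce oxidised ABTS and skew Bradford. PVPP and desalting should help. A lag or poor recovery of a fungal laccase spike would reveal interference.
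3. The assay mostly sees background. Boiling also kills peroxidases, so my blank doesn't exclude them. Catalase at about 100 U/mL should suppress their contribution, and coniferyl alcohol may suit this laccase better than ABTS.
4. The transcript isn't yielding active protein, perhaps through poor translation or copper loading. This moves up if the other three fail.

I'll first try the spike on any leftover extract, then spend one attempt on a small pilot of wild type and the strongest line. I'll extract 200 mg portions with 5% PVPP, desalt the supernatant and wash the pellet until the washes are colourless. A parallel portion without PVPP will give a weighable pellet. Both fractions get 1 mM ABTS at pH 5 and 30°C, with and without catalase, alongside boiled controls. I'll shake the pellets, then spin and read at 420 nm at intervals over an hour, normalising to dry wall mass. Oxidised ABTS can stick to walls, so green pellets would be a reason to follow coniferyl alcohol consumption instead.

The second attempt goes to whichever condition works, across all lines with five trees each. If nothing separates them, it goes to proteomics on trypsin-digested walls, which needs no antibody. Spent pellets can supply acetyl bromide lignin measurements. For March, I'll ensure adequate copper and plan activity staining on fresh sections.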